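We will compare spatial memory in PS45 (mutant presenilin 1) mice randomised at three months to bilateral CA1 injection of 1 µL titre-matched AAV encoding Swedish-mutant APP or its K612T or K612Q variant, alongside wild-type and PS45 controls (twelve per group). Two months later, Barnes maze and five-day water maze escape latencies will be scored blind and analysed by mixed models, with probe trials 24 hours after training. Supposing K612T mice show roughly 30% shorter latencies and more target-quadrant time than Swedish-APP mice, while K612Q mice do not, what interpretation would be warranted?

The chain begins with vector, and equal titres need not give equal APP, because some inoculum refluxes and variants may differ in turnover. Randomisation spreads injection losses across groups, while the shared construct makes a large expression deficit unlikely. Hippocampal blots would confirm this, using an antibody directed away from residue 612.

Expressed APP then enters competing cleavage routes. In APP695 numbering, K612 lies at the α-secretase site and becomes residue 16 of Aβ. Substitution could therefore alter how much Aβ forms and whether it is cleared, remains soluble or deposits. These are possible explanations for a real behavioural benefit. K612Q also removes the positive charge, so its lack of benefit argues against charge loss alone being sufficient.

Finally, hippocampal function becomes a latency, which also reflects speed and anxiety. Activity alone would require roughly 40% faster travel to cut latency by 30%, or substantially less floating and wall-hugging. Faster swimming would not concentrate searching in the correct quadrant a day later, and agreement between dry and wet mazes would further weaken that explanation. Tracked speeds and paths provide a ready check.

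The warranted interpretation is that PS45 mice expressing K612T have better spatial learning and memory than those expressing unmodified Swedish APP. Calling this specific to threonine requires a direct K612T versus K612Q comparison, and the control groups show how completely impairment is avoided. The result does not establish reversal of existing disease or identify the mechanism, including any role for modification of the native lysine.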